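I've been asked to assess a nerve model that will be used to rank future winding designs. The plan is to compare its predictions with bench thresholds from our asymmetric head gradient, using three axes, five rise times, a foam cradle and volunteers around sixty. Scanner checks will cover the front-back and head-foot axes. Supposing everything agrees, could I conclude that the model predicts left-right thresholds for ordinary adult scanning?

All that agreement would leave one combination untested: the remaining axis under real conditions. A model can match a stand-in setup without matching actual use. And if one output is unusually sensitive to the differences between them, success on the other outputs says little about it.

Here the differences are head depth and age. Without images I can't locate the head in the cradle, and since shoulders prevent overshooting, it will probably be too far out. That and the older group would push thresholds up. I could end up endorsing an optimistic model and favouring windings whose advantage vanishes in use.

So I couldn't conclude it. The left-right axis stimulates the face, and its scanner threshold can be far lower than both bench and simulation indicate while the other two look acceptable. It rises most sharply with age and outward displacement, around 20 mT/m per centimeter in one coil, though how much each explains is unsettled.

I'll ask for direct left-right measurements in 20–30 adults, young ones included, in the actual RF coil. I'll take glabella offsets from localizers at full depth and at 2 and 4 cm footward. Then I'll fit age and offset as covariates and judge the model at matched values.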